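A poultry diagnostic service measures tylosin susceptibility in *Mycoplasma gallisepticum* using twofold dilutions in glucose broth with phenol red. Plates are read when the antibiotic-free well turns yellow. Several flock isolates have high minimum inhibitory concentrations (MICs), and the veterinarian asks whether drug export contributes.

A well turns yellow once its cells have made enough acid. With inoculum N₀, growth rate r and acid output q per cell per hour, the acid accumulated by time t is roughly:

A = qN₀(exp(rt) − 1)/r.

Anything that reduces r can therefore keep a well red. Adding the pump inhibitor reserpine may do so by retaining tylosin inside cells or by slowing growth directly. The ratio F = MIC without reserpine / MIC with reserpine combines both effects, so it reflects export only when direct inhibition is absent.

A borrowed dose cannot guarantee that. The customary 20 µg/mL inhibits *M. hyopneumoniae*, whereas 5 µg/mL can spare its growth while cutting some macrolide MICs several hundredfold. That evidence is narrow, and poultry isolates need their own check.

It follows that you should first grow them without tylosin at 0, 5, 10 and 20 µg/mL reserpine, with equal solvent. Keep the highest dose causing no color delay, going lower if necessary, and confirm that daily colony counts overlap through 96 hours. Then measure F. A reproducible value of at least four supports efflux.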